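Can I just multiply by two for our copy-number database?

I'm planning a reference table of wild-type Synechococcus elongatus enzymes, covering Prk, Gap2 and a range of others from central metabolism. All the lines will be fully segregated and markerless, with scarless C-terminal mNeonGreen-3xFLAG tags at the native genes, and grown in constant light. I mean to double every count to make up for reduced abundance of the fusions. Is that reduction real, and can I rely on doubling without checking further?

Yes, the reduction is real. In your conditions it affects Prk, Gap2 and some other proteins, and you should expect to lose about half. And yes, doubling is the right first estimate for lines like yours.

It isn't enough for reference values, though. Whether the whole proteome behaves this way remains open, and any given enzyme might lose nothing or much more than half. Seeing your counts line up with native abundances across enzymes won't settle it, as a common loss preserves the trend.

For each entry that people will depend on, grow tagged and wild-type replicates under identical conditions. Run dilution blots with an antibody against the native enzyme, or use mass spectrometry on peptides the two forms share if you have none. Normalize to total protein and avoid binding partners, since tagging either Prk or Gap2 pulls the other down. Divide by the tagged-to-wild-type ratio when it clearly differs from one, and otherwise keep the count.

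Publish those entries as reference values, and put the doubled ones in a separate column of estimates with wide ranges.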